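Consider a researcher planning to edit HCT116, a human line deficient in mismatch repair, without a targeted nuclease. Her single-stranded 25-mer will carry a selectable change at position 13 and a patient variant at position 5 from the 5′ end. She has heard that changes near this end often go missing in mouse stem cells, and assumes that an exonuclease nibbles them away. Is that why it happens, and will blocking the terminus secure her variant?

Place the protection immediately 3′ of the variant, with phosphorothioates at linkages 5–6, 6–7 and 7–8, and make the selectable base a locked nucleic acid (LNA).

In repair-deficient mouse embryonic stem cells, a position 5 change is lost because the oligo is cut internally, between that change and the selected edit. That much is firm, although it does not tell us which enzyme makes the cut. Blocking the terminus leaves the vulnerable stretch exposed. Terminal phosphorothioates do not improve retention, while a terminal LNA or acridine raises colony numbers with little effect on the fraction carrying both changes. The internal block can lift that fraction from around a tenth to around nine tenths.

Whether human cells treat the oligo in the same way is a question for her pilot. She should transfect versions with and without the three linkages, count selected colonies per cell plated, and sequence about 20 from each. If the plain version already retains the variant, she keeps it. If protection clearly improves retention and yields enough double edits, she adopts the protected version.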